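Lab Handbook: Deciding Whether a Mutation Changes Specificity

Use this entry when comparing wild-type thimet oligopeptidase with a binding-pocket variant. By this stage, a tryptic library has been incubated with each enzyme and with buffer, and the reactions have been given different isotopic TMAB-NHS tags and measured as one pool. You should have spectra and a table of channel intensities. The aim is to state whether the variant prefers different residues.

1. Exclude every peptide containing Cys, Tyr or His before comparing enzymes. Tag impurities can cyanylate Cys and iodinate Tyr and His unequally across channels, imitating altered specificity.

2. Search for cyanylation (+24.995 Da) and iodination (+125.897 and +251.793 Da) to assess the reagents. Keep unmodified forms excluded even without hits, because they bear the loss and side products can be missed.

3. Compare the remaining peptides with tags swapped between replicates, since real differences follow the enzyme.

4. Record these three residues as untested, because the filtered data cannot reveal preferences for them.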